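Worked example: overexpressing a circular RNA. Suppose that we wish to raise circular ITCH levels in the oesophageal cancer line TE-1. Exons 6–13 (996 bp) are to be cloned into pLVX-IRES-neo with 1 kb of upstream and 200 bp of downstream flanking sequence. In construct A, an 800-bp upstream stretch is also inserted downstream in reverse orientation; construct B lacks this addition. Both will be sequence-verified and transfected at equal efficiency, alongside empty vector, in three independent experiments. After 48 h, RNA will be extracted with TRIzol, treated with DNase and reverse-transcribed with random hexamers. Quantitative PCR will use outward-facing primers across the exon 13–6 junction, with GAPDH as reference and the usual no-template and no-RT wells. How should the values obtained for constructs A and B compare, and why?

As a transcript from construct A emerges, its upstream flank meets an 800-base reverse complement downstream. The two can pair, bringing the exon 13 donor close to the exon 6 acceptor and favouring back-splicing. A transcript from B has the same splice sites but lacks this engineered pairing, so it should circularise only occasionally. Once closed, a circle resists exonucleases, accumulates over the 48 h and survives TRIzol extraction.

The same junction could arise in linear RNA through trans-splicing or transcription running repeatedly around the plasmid, or later through template switching. No-RT wells would not reveal these. However, both constructs share the backbone and exons, and such products would have to rival efficient, pairing-driven back-splicing to overturn the comparison. They may contribute some signal, particularly to B's low value, but are unlikely to explain a large advantage for A. RNase R resistance or a northern blot would be useful if the exact circular fraction were needed.

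Construct A should therefore give substantially more junction signal relative to GAPDH, and a lower ΔCt, because its complementary flanks promote circularisation. Construct B should lie near or modestly above the endogenous level seen with empty vector. The exact fold difference cannot be predicted from the design.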